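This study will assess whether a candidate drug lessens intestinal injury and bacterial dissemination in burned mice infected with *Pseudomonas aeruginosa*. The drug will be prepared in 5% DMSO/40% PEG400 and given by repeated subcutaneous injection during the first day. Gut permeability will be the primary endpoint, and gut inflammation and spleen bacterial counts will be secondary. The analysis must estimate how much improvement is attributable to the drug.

**Primary comparison.** We will compare drug-treated mice with mice given vehicle at an identical volume, site and schedule, reporting the difference and its confidence interval. Repeated injections of this vehicle improve all three endpoints and lower permeability by roughly half, so a comparison with untreated mice would overstate the drug's benefit. Any untreated infected group will serve only to show the vehicle's contribution.

**Pilot.** That effect is known for one strain in male mice given seven 100 µL injections within 19 hours, and may differ under our conditions. We will first randomize infected, drug-free mice to vehicle, identically dosed saline or no injections. We will specify the smallest permeability shift that matters and use enough animals to detect it.

**Choice of vehicle.**

1. If differences are clearly small beside the expected drug effect, we will keep the vehicle. A nonsignificant result with a wide interval will not qualify.
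2. If saline and vehicle help equally, we will regard fluid as the likely cause, keep the vehicle and match volumes.
3. If vehicle meaningfully outperforms saline, the solvents contribute, although the mechanism remains open. We will try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin, confirm solubility and repeat the pilot.

**Sample size.** We will power the main study from the chosen vehicle's mean and variance. DMSO/PEG400 leaves permeability well above uninfected levels and has not been shown to hide a drug's effect, but the reduced disease may require larger groups.

**Whether these measures will work.** The matched comparison measures benefit beyond the vehicle whether solvents or fluid are responsible, though its size may differ in another formulation. Switching vehicles is not sure to work. Neither cyclodextrin is established as inert here, both supply fluid, and either may dissolve the drug poorly. If no replacement both dissolves the drug and passes the pilot, we will retain DMSO/PEG400 at the lowest practical exposure and size the groups for a smaller effect.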